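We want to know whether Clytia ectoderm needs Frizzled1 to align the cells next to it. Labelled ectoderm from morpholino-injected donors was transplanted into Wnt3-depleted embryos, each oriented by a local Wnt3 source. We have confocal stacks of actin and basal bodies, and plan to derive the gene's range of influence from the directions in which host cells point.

Attributing all reorientation to the knockdown ignores the surgery. Each cell's direction reflects Wnt3, the knockdown and graft integration. A poorly integrated graft can itself become an aboral pole, and neighbours relay this far away. Isolating the knockdown therefore requires flush grafts. Before viewing polarity, inspect three-dimensional reconstructions and set aside protrusions, rosettes and grafts ringed by elongated cells. Compare the remainder with flush controls. Limited evidence suggests that core polarity knockdowns reverse aboral neighbours while sparing oral and lateral ones. Nearby Wnt3 can mask this, so judge grafts distant from the source.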